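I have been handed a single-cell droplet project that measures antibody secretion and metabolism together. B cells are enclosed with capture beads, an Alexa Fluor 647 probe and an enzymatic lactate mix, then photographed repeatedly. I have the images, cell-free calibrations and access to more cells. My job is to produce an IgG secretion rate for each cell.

These data arise as secreted IgG draws fluorescent probe onto beads, so I need stable dye. Yet some live B cells destroy its fluorescence when lactate mix is present, which my calibrations cannot show. I will run cells with and without mix and first score whole-droplet loss: 100 × (initial intensity − lowest later intensity) / initial intensity. Anything exceeding the occupied, mix-free median plus three standard deviations has unmeasurable IgG. Dropping those cells favors low lactate producers, so I will report their share and, if it is large, use mix-free population IgG estimates.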